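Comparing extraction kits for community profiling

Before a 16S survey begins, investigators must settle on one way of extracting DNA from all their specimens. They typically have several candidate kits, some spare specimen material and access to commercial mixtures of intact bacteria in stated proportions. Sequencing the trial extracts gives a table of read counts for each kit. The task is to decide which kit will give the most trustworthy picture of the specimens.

Picking the closest match to a single mock community assumes that any mismatch comes from the kit. Yet some errors belong to the product. ATCC's 20-strain whole-cell mix can yield upwards of 30% *Bacillus* against a nominal 6% or so, even with methods that perform well elsewhere. The cause is unknown, and tough Gram-positive walls would predict a deficit. The controls therefore need testing first.

1. Process whole-cell mocks from two suppliers with every kit, at least in duplicate. Ideally, one resembles your specimens. Add blanks and split specimens from three or more donors, unpooled to preserve biological variation.
2. Sequence a matching DNA standard to detect errors downstream of extraction. It cannot tell a poor kit from an unusual cell preparation.
3. Calculate expected share = (cell fraction × 16S copy number) / (sum of those products). Obtain observed-to-expected ratios and Bray-Curtis dissimilarity by genus, since sequence variants can inflate richness. Aim for agreement within roughly 1.5-fold for DNA and threefold for cells.
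4. Trace any absent genera. Standard V4 primers largely miss *Cutibacterium*, and *Salmonella* may be assigned only to family.
5. Read the errors across both mocks, which is the decisive step. When every kit severely distorts one in the same way but recovers the other, report the distorted mock and remove it from the ranking. Never adjust lysis to fit its label. When one kit alone fails both, suspect that kit. When everything fails, examine the steps they share.
6. Rank on the interpretable mock, blank contamination and practicality. Verify that kit differences within donors are much smaller than differences among donors.

These rough figures rest on limited V4 evidence, so check an anomalous genus by qPCR and with another lot where possible. Kits that agree may still share a bias, and success with stool does not validate low-biomass specimens, which may resemble blanks.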